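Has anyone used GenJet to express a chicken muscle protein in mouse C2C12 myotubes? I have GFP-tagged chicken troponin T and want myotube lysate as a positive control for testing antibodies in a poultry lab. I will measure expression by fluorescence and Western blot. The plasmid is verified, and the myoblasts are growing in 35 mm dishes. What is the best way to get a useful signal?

The standard GenJet instructions transfect cells in suspension, which hampers later fusion and gives weak expression. Leave your myoblasts attached until about 95% confluent. Incubate 2 µg DNA with 8 µL reagent in 200 µL serum-free DMEM for 15 minutes, then drip this onto cells whose medium you have replaced with 200 µL serum-free DMEM. Give them 20 minutes at 37°C, add 2 mL growth medium, and change to differentiation medium 3.5 hours later. Support comes from just one myosin fragment, so blot your troponin on several days around day 7.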